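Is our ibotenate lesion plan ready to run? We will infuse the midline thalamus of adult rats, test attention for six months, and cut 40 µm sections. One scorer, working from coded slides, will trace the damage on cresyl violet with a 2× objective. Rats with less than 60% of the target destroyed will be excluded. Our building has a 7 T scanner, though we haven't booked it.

**Best answer:** Scorer bias is the usual objection to such exclusions, but your coded slides deal with that.

I'm more concerned that a fixed threshold is being applied to a stain that shows both the cells you remove and the cells that move in afterwards. Where one population fills in for another, damaged tissue can look occupied, and its edge is hard to place.

Here the newcomers are glia. After NMDA lesions of this region, low-power cresyl violet tracing can find roughly half the volume that the neuronal marker NeuN reveals. The estimate can fall further over months, probably as gliosis recedes. If ibotenate lesions behave alike, you could discard well-lesioned rats after half a year's work. That is a suspicion, and reports are mixed even for NMDA.

Before starting, stain adjacent sections from a few long-survival brains with each method. Measure an undamaged structure in both to rule out unequal shrinkage. Plan to apply your 60% rule to NeuN, using the primary at 1:2000 for 18 hours at room temperature and tracing the neuron-free zone, including gliosis.

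Book some pilot scans too. With NMDA at 7 T, T2 brightness can peak by one hour, barely appears with vehicle, and distinguishes hits from failures. It exaggerates volume about fivefold, so keep it out of the 60% calculation. Use it for early exclusions only after checking a cutoff against your own ibotenate and vehicle histology.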